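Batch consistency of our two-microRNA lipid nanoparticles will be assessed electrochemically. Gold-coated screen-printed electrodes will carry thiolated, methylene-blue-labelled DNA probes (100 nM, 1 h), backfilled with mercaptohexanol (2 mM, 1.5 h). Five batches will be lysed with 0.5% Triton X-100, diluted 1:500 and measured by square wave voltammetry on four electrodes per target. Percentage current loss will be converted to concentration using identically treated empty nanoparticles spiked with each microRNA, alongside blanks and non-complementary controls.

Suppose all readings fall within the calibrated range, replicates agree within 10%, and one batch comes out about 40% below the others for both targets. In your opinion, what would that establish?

The obvious reading is that one batch contains about 40% less of both microRNAs than the other four. That gap is around four times the replicate spread, appears with two different probes, and lies within the calibrated range.

What could undo it is Triton carried over from lysis, because a detergent that disturbed the monolayer or hybridization would affect both sensors together. To create this result, however, it would have to be concentrated enough to matter and act differently on one batch.

Diluting 0.5% Triton 1:500 leaves 0.001%, or roughly 16 μM, which is more than tenfold below its critical micelle concentration of about 0.2 to 0.3 mM. A trace of nonionic detergent will not strip thiol-anchored probes from gold or appreciably weaken base pairing, and much higher levels are routine in hybridization buffers. A little might adsorb to the surface and shift the current, but all five batches receive the same amount. So do the spiked empty nanoparticles, which means any such shift is already built into the calibration. Detergent therefore cannot reasonably explain why one batch stands apart. The blanks and non-complementary controls also show how much current is lost without specific binding.

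The similar drop for both targets indicates that their ratio is preserved while the overall amount is reduced. That would fit a more dilute preparation or a shared loss of RNA during formulation or purification. The measurement does not distinguish fewer particles from less RNA per particle, so comparing RNA with lipid content would be the way to trace the cause.

The straightforward reading holds. Four batches agree, and the fifth has roughly 60% of their concentration of each microRNA. That is a real batch inconsistency, and the batch should be flagged against your content specification.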